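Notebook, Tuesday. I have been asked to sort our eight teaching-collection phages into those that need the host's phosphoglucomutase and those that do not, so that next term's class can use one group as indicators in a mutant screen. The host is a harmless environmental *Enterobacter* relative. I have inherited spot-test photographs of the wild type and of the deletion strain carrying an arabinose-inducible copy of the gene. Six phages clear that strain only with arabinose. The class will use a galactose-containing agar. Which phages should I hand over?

My choice depends on those six really responding to the gene, and I cannot see that in these photographs. Every plate that induced the gene also supplied a sugar to a sugar-metabolism mutant. Arabinose alone might have restored infection. The wild type cannot tell me, since it is always sensitive.

I know of no path from arabinose around this enzyme, but rescue can happen without a known path. Could I just measure polysaccharide? No, because an amount too small to measure might still allow plaques.

So I need the deletion strain with empty vector. My plan is as follows.

1. I will plate it alongside the wild type and the complemented strain, with and without arabinose.
2. I will run dilutions of all eight phages, since sharing a polymer does not guarantee the same response. Each efficiency of plating will be the strain's titer over the wild-type titer on that medium.
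3. I will look first at empty vector plus arabinose. Resistance there, with sensitivity in the complemented strain, earns a phage its place on my list.
4. Where arabinose rescues partly, I will count only the gene's extra contribution. Where the two strains are equally sensitive, I will retest with the native promoter before classifying the phage.
5. I will accept rescue without arabinose as probable leaky complementation if the empty vector gives none.
6. I will test the plain mutant on galactose and other sugars, and control any glucose used for repression, which can itself affect infection.

That last step matters for the class. Galactose could plausibly bypass the block through the Leloir pathway, making real mutants look sensitive. I will hand over only confirmed phages that still fail on the mutant on the class agar, or change the agar.

The evidence for sugar rescue is thin and may not extend to our host. For now I will report that susceptibility returned with plasmid and inducer, with an inducer effect not excluded.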